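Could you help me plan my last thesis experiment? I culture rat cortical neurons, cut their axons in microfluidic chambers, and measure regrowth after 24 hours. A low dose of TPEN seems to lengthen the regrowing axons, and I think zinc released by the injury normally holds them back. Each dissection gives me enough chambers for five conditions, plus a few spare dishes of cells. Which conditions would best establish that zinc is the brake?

The usual design compares TPEN with zinc-loaded TPEN, and its flaw is that loading also stops TPEN from removing copper. In aerated medium, TPEN can pull Cu(I) from very tight binding sites because oxygen turns the captured ion into Cu(II), which it grips far harder than zinc. Preloaded zinc is slow to leave and shuts this route down. You would lose the extra growth whichever metal was the brake.

Here is how I would use your cells.

1. Commit four conditions in every dissection to vehicle, TPEN, PSP-2, and PSP-2 loaded with one equivalent of Cu(I). This is the decision that matters most. PSP-2 is a Cu(I)-selective chelator that crosses membranes, so do not swap in an impermeant one such as bathocuproine disulfonate.
2. Give the fifth condition to a second PSP-2 dose. Zinc-loaded TPEN is an alternative, but it asks only whether TPEN needs an empty binding site.
3. Before using any chambers, check survival over the full 24 hours. Begin below 1 µM for TPEN, titrate PSP-2 separately, and test its copper complex for toxicity. Doses that suit a few hours in fibroblasts may harm neurons.
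4. Treat the spare dishes identically and, if they yield enough material, find out which metals fell by inductively coupled plasma mass spectrometry.

Longer axons with free PSP-2, but not with loaded PSP-2, would implicate copper. That would not exclude zinc or off-target effects, but TPEN could no longer serve as your evidence for zinc. A response to TPEN alone, with copper depletion by PSP-2 confirmed, would favor zinc while leaving iron and manganese open. Follow it with zinc imaging or transporter manipulation. Growth that persists with a loaded chelator suggests something other than metal removal.

Injury-released zinc or low oxygen should weaken copper capture, but nobody can tell you by how much in your chambers, so keep the PSP-2 pair.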